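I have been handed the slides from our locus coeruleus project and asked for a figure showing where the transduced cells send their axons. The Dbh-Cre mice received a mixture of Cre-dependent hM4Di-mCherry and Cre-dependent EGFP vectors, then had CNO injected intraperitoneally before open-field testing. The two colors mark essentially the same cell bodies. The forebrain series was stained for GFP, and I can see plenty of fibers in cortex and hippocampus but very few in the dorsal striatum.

Which protein am I actually looking at? If these were images of the mCherry tag, I would be seeing where the receptor collects. A nearly empty region could then hide axons with too little receptor to stain, and CNO acting at their cell bodies could still reduce their output. I would need an unfused reporter before drawing a map.

But this series was stained for EGFP, which is made as its own protein and fills the cells. It also marks the same neurons as the receptor. I already have the right material, and I can read the fibers as projections.

I will choose matched levels from each mouse, image them with the same settings, subtract background, and measure the fraction of each region covered by fibers. The figure will show the injection site, representative fields and one point per mouse for each region.

My legend will say that the transduced neurons innervate cortex and hippocampus, with sparse projections to the dorsal striatum. That describes their anatomy, and I will make no claim about how much release fell.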